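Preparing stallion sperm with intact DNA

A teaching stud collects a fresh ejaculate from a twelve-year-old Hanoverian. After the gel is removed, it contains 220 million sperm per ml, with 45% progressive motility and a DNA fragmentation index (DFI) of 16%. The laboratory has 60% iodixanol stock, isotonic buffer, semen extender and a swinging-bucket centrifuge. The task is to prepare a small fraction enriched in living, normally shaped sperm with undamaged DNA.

Load the semen at 30% iodixanol between layers of 40% and 20%, and harvest the 20%/30% interface. The density of the middle layer, 1.163 g/ml, does the essential work, because most intact sperm rise out of it while dead and DNA-fragmented sperm tend to sink.

A simple 20%/40% gradient lacks this boundary. Nearly all sperm, including damaged ones, float on 40% (1.215 g/ml), so that layer is only a cushion. The band above it has much the same DFI as the ejaculate and may be less viable.

1. Mix two parts of 60% stock with one of isotonic buffer to make 40%, and one part with two to make 20%.
2. Reserve some starting semen for testing. Dilute gel-free semen 1:1 with warm extender, then mix this 1:1 with stock to reach 30%.
3. In a 15 ml tube, layer 2 ml of 40%, 2 ml of semen mixture and 2 ml of 20%, in that order.
4. Centrifuge at 1,000 × g for 20 minutes at room temperature.
5. Remove the surface band, which consists largely of malformed sperm despite its low DFI.
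6. Collect the middle band at the 20%/30% interface, keeping the pipette clear of the damaged cells on the cushion.

Expect to keep roughly half the sperm, or nearer a fifth when fragmentation is severe. If few cells are needed, a 25% top layer gives better progressive motility at the cost of yield.

The evidence is limited to a few stallions in one laboratory, and pregnancy rates, frozen semen and whole-ejaculate processing are untested. Begin with a practice ejaculate, comparing DFI, viability, motility and morphology in each band with the reserved sample. Damage should be greatest in the lowest band. Calculate recovery as band volume multiplied by sperm concentration, divided by the total sperm loaded.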